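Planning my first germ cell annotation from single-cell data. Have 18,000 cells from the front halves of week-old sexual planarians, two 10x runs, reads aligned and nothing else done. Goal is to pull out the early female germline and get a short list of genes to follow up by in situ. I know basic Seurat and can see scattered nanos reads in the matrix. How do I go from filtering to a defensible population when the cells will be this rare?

I'd define germ cells by several coexpressed markers, then establish sex by in situ. Front halves include testis primordia, and early male and female cells may cluster together.

1. Filter each run gently, starting around 500 genes per cell. Check ambient RNA with SoupX and flag doublets with scDblFinder. Avoid upper UMI cutoffs, which remove RNA-rich germ cells.
2. Merge, normalize and cluster with 3,000 variable genes and 30 PCs. Integrate only if cells separate by run.
3. Plot nanos, klf4, germinal histone H4 and piwi-1 across all clusters, alongside somatic markers such as pc2. Keep nanos cells lacking piwi-1 separate, judging by cluster to allow for dropout. At hatching, many nanos cells beside the brain lack piwi-1 and are probably somatic, and they may persist at one week.
4. Recluster neoblasts and candidates with fresh variable genes at resolutions of 1 to 3. Expect perhaps tens of germ cells. If they won't cluster, use nanos and piwi-1 double positives and their nearest neighbors. Treat klf4 as support, since requiring it misses many female germ cells.
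5. Require the population to appear in both runs and survive changes in filtering.
6. Run FindMarkers against neoblasts, their closest relatives. Choose 10 to 15 genes enriched at least twofold in each run and detected in roughly over 30% of candidates and under 5% of other cells. Favor those in Khan and Newmark's 2022 ovary transcriptome.
7. Validate by triple FISH with nanos and piwi-1, scoring ovaries and testes separately.

If you recover fewer than about 20 convincing cells, sequence tissue from just behind the brain in older juveniles. By then, yolk progenitors share these germline markers, so confirm position by in situ.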